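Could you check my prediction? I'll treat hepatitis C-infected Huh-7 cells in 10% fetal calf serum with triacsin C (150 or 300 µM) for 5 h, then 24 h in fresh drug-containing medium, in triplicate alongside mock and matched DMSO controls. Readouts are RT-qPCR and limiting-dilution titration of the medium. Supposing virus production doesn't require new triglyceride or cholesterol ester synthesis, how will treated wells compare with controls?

My starting point is that, if new triglyceride and cholesterol ester are dispensable, blocking only their synthesis should leave virus output unchanged. So I need to ask whether this treatment blocks only that.

Triacsin C inhibits long-chain acyl-CoA synthetases, upstream of both products. The same acyl-CoA supplies phospholipid synthesis, fatty acid oxidation and protein palmitoylation. Hepatitis C depends on remodelled membranes for replication, so output could fall without any need for new neutral lipid. At a carefully titrated dose, those side effects might be modest.

The dose is what troubles me. Triacsin C normally suppresses lipid synthesis in cultured cells at roughly 1–5 µM, so 150–300 µM is at least thirty times that, maintained for 29 hours. Serum will bind some drug and supply some lipid, but binding would have to remove roughly 97% or more to bring you into the usual range, and those usual doses already work in serum-containing medium. I therefore expect substantial metabolic injury and probably cell loss. Losing half the productive cells would by itself roughly halve output, and matched DMSO only accounts for the solvent. Dying cells can also release viral RNA, so RT-qPCR of the medium may fall less than infectivity, which would resemble a specific assembly defect.

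Even under your supposition, then, I predict lower infectious titres than in the untreated infected and DMSO controls at both doses, with extracellular RNA probably lower but less predictable. That would not show a requirement for triglyceride or cholesterol ester synthesis. I would first check whether the intended unit was nM, then titrate from about 0.1 to 10 µM, measuring viability, cell number, lipid synthesis and intracellular viral RNA at 29 hours. Unchanged output is a reasonable prediction only at a dose that spares cell health and phospholipid synthesis, and DGAT and ACAT inhibitors would test your question more directly.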